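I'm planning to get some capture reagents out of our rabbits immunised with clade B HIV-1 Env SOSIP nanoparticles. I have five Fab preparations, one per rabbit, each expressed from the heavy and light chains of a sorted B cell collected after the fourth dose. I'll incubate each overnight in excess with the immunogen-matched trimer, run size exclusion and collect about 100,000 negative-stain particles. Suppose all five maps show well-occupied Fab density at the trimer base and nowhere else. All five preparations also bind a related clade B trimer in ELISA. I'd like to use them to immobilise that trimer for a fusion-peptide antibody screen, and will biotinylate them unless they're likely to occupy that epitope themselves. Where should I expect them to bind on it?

Five maps all showing base binding would be unsurprising. The base of a soluble SOSIP is a large, glycan-poor surface, and nanoparticles can expose it through flexibility or disassembly. The question is whether these Fabs could behave differently on a second trimer.

If they were serum Fabs, I would worry that abundant base antibodies were concealing a rarer fusion-peptide population. But each preparation is expressed from one B cell's paired chains, so each should contain one specificity. There is no minority population to emerge when the antigen changes, whatever else those rabbits made after four doses.

Could one clone have a second site that the microscopy missed? Overnight incubation in excess, typically at micromolar concentrations, should fill any accessible site of useful affinity. Size exclusion takes tens of minutes, so an interaction lasting seconds would vanish, but the base interaction evidently survived. With 100,000 particles and good occupancy, a comparably stable second site should be visible. A fleeting one would compete poorly with the base during capture and washing.

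On the related trimer, the ELISA signal could reflect either the homologous base epitope or an entirely new one. Sequence differences commonly weaken an existing interface, whereas creating another requires many favourable contacts to coincide. Retained base binding is far more likely.

The fusion peptide lies only a few nanometres from the base, comparable to a Fab's width, so some crowding is conceivable. Still, negative stain at roughly two nanometres should distinguish a Fab underneath the trimer from one projecting sideways at the fusion peptide, and proximity is different from occupying that epitope.

I expect all five to bind the base of the related trimer, and I would biotinylate them without further mapping. I would include a known fusion-peptide antibody that recognises this trimer as the screen's positive control, to confirm access after capture. I am quite confident, although the location on the second trimer remains an inference.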